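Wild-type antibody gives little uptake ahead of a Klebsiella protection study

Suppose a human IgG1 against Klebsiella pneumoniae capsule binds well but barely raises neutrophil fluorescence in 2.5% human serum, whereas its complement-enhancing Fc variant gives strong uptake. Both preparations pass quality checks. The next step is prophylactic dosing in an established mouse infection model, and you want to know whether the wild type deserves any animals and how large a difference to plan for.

**What it may mean.** A flat curve in diluted human serum cannot establish inactivity in mice. With the pneumococcal antibody Dob1, the parent can look nearly inactive in that assay yet drive uptake in mouse serum and protect female BALB/c mice dosed before infection. Why it protects is unresolved. For Klebsiella this is a risk to check, and ignoring it could leave you with groups too small to separate two active antibodies.

**What to do.**

1. Keep human serum for selection. Opsonize fluorescent bacteria with twofold antibody dilutions in 2.5% IgG/IgM-depleted serum for 20 minutes at 37°C. Add one human neutrophil per ten bacteria, shake for 30 minutes at 37°C, and read by flow cytometry. Confirm in 5% normal serum.
2. Before sizing the study, titrate both antibodies against the challenge strain in human serum and serum from the recipient mouse strain. Start with 2.5% and one higher concentration, using the same human neutrophils throughout.
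3. Include no-antibody, irrelevant-IgG and heat-inactivated controls, and compare raw fluorescence.
4. If mouse serum or extra serum brings the curves closer, plan for a smaller variant advantage. If nothing works in mouse serum, verify its complement activity. Do not discard a candidate on this plate alone, since mouse serum is not a proven better guide to protection.
5. Whatever the plate shows, include buffer, the variant, the wild type at the variant's dose, and the wild type at three times that dose. Take the base dose and timing from your own model, and follow bacterial burden and survival.

The last step matters most. Roughly triple the parent can match the mutant in the pneumococcal case, though your ratio may differ. The extra group gives only a rough potency estimate, but can reveal protection that equal dosing understates. Keep the wild type in the study at both doses.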